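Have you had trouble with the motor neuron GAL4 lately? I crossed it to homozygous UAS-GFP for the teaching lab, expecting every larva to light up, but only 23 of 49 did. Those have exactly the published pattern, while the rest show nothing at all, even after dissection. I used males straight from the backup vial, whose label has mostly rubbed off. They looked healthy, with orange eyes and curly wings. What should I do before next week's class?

Your driver is probably fine. Curly wings suggest that the males carried GAL4 over the CyO balancer, so half their offspring inherited CyO instead of the driver. That fits 23 of 49, and the correct pattern suggests that you picked the right vial.

1. Set up the cross today, since wandering third instars take about five days at 25°C. Use around ten UAS-GFP virgins and five males per vial, and flip daily so that one batch is the right age.
2. Use straight-winged males from the driver stock if there are any. They should be homozygous and give all glowing larvae. If every fly is curly, the driver chromosome is probably homozygous lethal, so use curly males and double the number of vials.
3. Sort the larvae under a fluorescence dissecting scope before class, since Curly can't be scored at that stage. Hold the positives on a moist agar plate with a little yeast paste.

To confirm the explanation, raise some bright and dark larvae separately. The dark ones should become curly adults and the bright ones straight-winged. Relabel the vial after checking the stock list, and save some dark siblings on class day, as they make excellent negative controls.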